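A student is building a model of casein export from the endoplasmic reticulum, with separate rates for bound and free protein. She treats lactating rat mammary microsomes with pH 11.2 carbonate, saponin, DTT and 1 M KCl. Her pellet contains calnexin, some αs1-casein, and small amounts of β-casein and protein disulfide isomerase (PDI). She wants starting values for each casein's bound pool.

**Can the pellet intensities supply those values?**

They cannot, because PDI is a soluble luminal protein and its presence signals incomplete extraction. Even supplemented carbonate leaves contents behind in casein-filled organelles. Some of that residue floats, so adding a gradient could still give her model a spurious bound β-casein pool.

**How should she obtain better inputs?**

She should open fresh microsomes under conditions that dissociate casein micelles, using 0.1% saponin, 0.3% Tween 20, 20 mM EDTA, 5 mM DTT and 150 mM NaCl in 25 mM HEPES-KOH pH 7.4, with protease inhibitors. After 30 minutes at 4°C, she should centrifuge for an hour at 110,000 g, wash the pellet, and blot both fractions beside an unpermeabilised control. Flotation can then confirm that retained casein travels with calnexin.

**What should enter the model?**

She should use her new measurements, provided essentially all PDI was released. That check matters because the buffer's superiority rests on qualitative evidence. She can expect a bound pool of up to about a fifth for αs1-casein and near zero for β-casein, although weak binding in vivo remains possible.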